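A measure influenced by an incidental trait can rank groups by that trait. Among Arabidopsis families infected with Verticillium fungus, those that best keep their height look resistant, yet can be the most heavily colonized. Development speed probably connects the two, so selecting the healthiest-looking plants can mean selecting fast, susceptible ones.

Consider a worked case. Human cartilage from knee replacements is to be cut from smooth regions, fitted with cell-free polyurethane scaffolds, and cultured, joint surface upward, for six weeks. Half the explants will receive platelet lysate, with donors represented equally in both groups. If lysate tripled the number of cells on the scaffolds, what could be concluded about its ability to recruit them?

As with plant height, an apparently favourable result can be raised by something unwanted, making the worse group look better. The third variable here is surface erosion. In prolonged bovine culture, loosening of the articular surface apparently supplies most of the cells that reach an implant. If lysate hastened that process, damage would be reported as recruitment, while a protective additive would appear to fail. Laboratories' results conflict, and the effect must be checked in human tissue.

The tripling alone therefore shows only greater colonization. To interpret it, grade erosion and count scaffold cells in every vertical section, using a scale from 0 (smooth) to 3 (complete surface loss). Include freshly fixed tissue from each donor to reveal existing wear. More cells with more erosion points to release. More cells with equal or less erosion better supports recruitment, although proliferation may contribute.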